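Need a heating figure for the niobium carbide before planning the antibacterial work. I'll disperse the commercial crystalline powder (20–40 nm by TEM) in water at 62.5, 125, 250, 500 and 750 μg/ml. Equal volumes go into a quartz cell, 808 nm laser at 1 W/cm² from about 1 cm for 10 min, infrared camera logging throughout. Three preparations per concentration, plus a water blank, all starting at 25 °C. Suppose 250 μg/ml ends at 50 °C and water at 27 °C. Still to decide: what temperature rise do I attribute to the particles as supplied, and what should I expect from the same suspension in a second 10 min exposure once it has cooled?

Let's subtract first: the suspension rises 25 °C and water rises 2 °C, leaving 23 °C. Does that belong to the powder as supplied, or could the laser be oxidising or restructuring it as we measure?

For that we would need hot particles. Taking a rough absorption cross-section of 10⁻¹¹ cm², each absorbs about 10⁻¹¹ W. Water removes heat so quickly at this scale that the particle sits only around a ten-thousandth of a degree above its surroundings. Our carbide therefore experiences about 50 °C. Crystalline niobium carbide is refractory and needs hundreds of degrees for rapid oxidation. Slow surface oxidation in water is possible, but it would have to consume an appreciable share of each particle within minutes to shift the heating, which is very unlikely.

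We might also lose material from the beam by settling, since the powder is dense. Individual 30 nm particles fall only micrometres in ten minutes, although large aggregates could settle during cooling. Remixing before the repeat deals with that.

So we attribute about 23 °C to the particles as supplied, at 250 μg/ml after 10 minutes at 1 W/cm², in this volume and cell. Once cooled to 25 °C and remixed, the same suspension should follow essentially the same curve and finish near 50 °C again.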